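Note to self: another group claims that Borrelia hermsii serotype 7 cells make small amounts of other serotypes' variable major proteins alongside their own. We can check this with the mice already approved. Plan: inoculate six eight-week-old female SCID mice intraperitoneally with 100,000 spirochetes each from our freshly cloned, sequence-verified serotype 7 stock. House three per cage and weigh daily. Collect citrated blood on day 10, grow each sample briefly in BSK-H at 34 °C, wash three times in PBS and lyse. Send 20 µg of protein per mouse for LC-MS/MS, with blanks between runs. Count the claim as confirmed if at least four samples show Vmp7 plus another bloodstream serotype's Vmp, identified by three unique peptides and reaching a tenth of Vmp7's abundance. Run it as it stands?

The claim is that individual serotype 7 cells make other Vmps, so I need to know what else could put a second Vmp in my lysate. Shared peptides and carryover are reasonably covered by the three unique peptides and the blanks. Blood and BSK-H contribute abundant foreign protein, but that would mostly cost sensitivity, and I'm washing three times. Culture can favour the tick-associated Vtp, but mine is brief and warm, and I'm counting only bloodstream Vmps.

What about the mice? SCID animals give me sustained, dense spirochetaemia because they make no antibody. That means nothing selects against serotype 7, but it also means no antibody removes any variant that arises. Switching is spontaneous gene conversion and needs no immune pressure. My freshly verified clone therefore tells me what went in, without guaranteeing what comes out on day 10.

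Could switched cells reach my threshold? Taking typical values of one switch per 10,000 to one per 1,000 cells per generation, and assuming 30 to 40 generations, I get roughly 0.3 to 4% variants, spread over several serotypes. That is below a tenth, so I can't predict a false positive. But the calculation assumes equal growth, switching favours certain serotypes, and comparing different proteins by mass spectrometry can be off severalfold. The margin is too thin to trust. Requiring four mice doesn't rescue it, since the same biases would operate in all six.

The threshold also hurts in the other direction. Real coexpression at a few percent would fit their claim of small amounts and fail my test, while lowering the bar would take me straight into the range expected from switching. Once I lyse the population, I can't distinguish a little extra Vmp on every cell from a full coat on a few.

I'm confident I shouldn't run this as it stands. I'll fix some spirochetes from each bleed, use the mass spectrometry to nominate candidate Vmps, and make confirmation depend on two-colour staining of individual cells, with antibody specificity checked on pure serotypes. Double-positive cells will have to be clearly commoner than the small fraction expected to be caught midway through a switch.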